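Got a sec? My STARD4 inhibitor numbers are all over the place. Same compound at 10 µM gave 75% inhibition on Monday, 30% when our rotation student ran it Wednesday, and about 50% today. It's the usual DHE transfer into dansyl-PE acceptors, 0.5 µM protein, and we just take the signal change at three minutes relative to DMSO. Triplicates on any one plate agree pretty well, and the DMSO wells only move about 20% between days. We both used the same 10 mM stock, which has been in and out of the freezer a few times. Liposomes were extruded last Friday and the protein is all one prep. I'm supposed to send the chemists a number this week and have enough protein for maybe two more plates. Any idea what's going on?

My best bet is compound precipitating, either in a stock that has absorbed water or during dilution. That would explain tight triplicates but different days. Preincubation time may also differ, and a three-minute read understates inhibition if DMSO wells are nearing plateau. Addition order might matter too: steroids premixed with Aster domains cause a lag that inflates early inhibition, though STARD4 may differ.

Before using more protein, compare your dilution steps, addition order and timing with the student's, inspect the stock for crystals, and check any saved traces for plateaus or lags.

On plate one, compare old stock with fresh from powder at 3 and 10 µM. Use fresh liposomes, dilute in DMSO (1% final), preincubate compound with liposomes for 15 minutes, add protein last and fit rates from continuous reads. Include compound wells without protein to catch optical interference.

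Use plate two for an eight-point dose response with fresh stock. If the plates agree, send that IC50 as provisional. Otherwise, report 30 to 75% inhibition at 10 µM.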